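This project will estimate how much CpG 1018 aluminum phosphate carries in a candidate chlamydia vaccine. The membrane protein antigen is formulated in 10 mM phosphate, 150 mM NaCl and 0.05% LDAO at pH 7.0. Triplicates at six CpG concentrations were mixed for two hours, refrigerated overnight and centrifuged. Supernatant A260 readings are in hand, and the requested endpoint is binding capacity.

A capacity fitted straight to these readings could count precipitated CpG as adsorbed. LDAO at 0.05% can remove free CpG from neutral saline without visible cloudiness, while negatively charged aluminum phosphate should bind little. Aluminum-free controls in this buffer can also lose CpG, so normalizing to them could bias binding either way.

**Recovery analysis.** Because support for this effect is thin and laboratories disagree, we will test it first. Aluminum-free CpG will undergo identical processing with no LDAO, antigen carryover alone and the full level summed from all stocks. Using matched blanks, we will calculate mg/mL as A260/(25.6 × path length in cm). Recovery is each concentration divided by the detergent-free value. Shortfalls will prompt omission of buffer components one at a time.

**Binding analysis.** Only conditions with complete recovery within replicate error, including with antigen, will enter the isotherm. Bound fraction will be 1 − (supernatant concentration/control concentration), checked for plausibility against the adjuvant's CpG-free zeta potential.

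**Contingency.** If recovery fails, we will report capacity as undetermined and repeat with less LDAO, provided the antigen stays soluble.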